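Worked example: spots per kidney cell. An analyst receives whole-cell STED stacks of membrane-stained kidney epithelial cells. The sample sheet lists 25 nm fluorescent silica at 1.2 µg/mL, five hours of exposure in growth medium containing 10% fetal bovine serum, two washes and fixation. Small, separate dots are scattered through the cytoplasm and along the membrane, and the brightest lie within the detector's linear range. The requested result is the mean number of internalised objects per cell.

Standard segmentation is appropriate for these stacks. It breaks down chiefly when cells meet silica in the absence of serum, or at excessive doses. Micrometre-scale deposits may then grow on the cell surface, unnoticed by measurements of the suspension, and appear as saturated regions that cannot be divided. Here the sheet records serum during exposure, and the images themselves show separate, unsaturated dots. There is no reason to prepare new samples.

The analyst therefore deconvolves each stack and thresholds the particle and membrane channels by Otsu's method. A watershed separates adjoining particle signals. The membrane outline is filled to give a cell volume, and any object that crosses or lies beyond its boundary is discarded. The remaining objects are totalled for each cell, and the mean is reported with its spread, the number of cells and the exposure medium.

The result should be labelled as objects per cell. With a lateral resolution of about 75 nm, one dot can contain several 25 nm particles, so the number of particles may be considerably larger.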